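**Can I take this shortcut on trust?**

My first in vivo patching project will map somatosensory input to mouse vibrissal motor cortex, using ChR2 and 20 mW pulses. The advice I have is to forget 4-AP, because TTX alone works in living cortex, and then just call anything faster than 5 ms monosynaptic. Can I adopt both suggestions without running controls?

No, check both. Fast EPSPs in mouse motor cortex do survive 1 mM topical TTX at that power, but it's unproven that TTX alone catches every direct input. With spikes blocked, add 100 µM 4-AP in several cells whose EPSPs vanished. Skip it thereafter if fast responses survived and nothing comes back. Otherwise, use both drugs.

Also, 5 ms belongs to anterior lateral motor cortex, and your area responds sooner. Set your own threshold from the baseline latencies of surviving and lost EPSPs. Once it separates them, use it to infer connections without drugs at the same illumination.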